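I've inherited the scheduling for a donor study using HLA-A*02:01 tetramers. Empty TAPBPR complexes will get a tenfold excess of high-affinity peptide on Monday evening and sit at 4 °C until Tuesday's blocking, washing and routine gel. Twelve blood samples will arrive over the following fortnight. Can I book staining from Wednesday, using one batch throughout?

This involves displacing a protective partner, and washing fails whenever that partner hasn't had time to detach. H-2Dd shows the cost: an hour with good peptide leaves TAPBPR behind and raises the staining EC50 about 2.5-fold. If ours did that, I might undercount dim cells.

That takes slow release and too short a wait, however, and I have neither. HLA-A*02:01 can release TAPBPR within an hour at room temperature, and after overnight exchange it matches refolded tetramer. We already give it the full night that even H-2Dd needs. I'll book Wednesday onward and keep one batch at 4 °C, since a fortnight falls within its three-week storage life.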